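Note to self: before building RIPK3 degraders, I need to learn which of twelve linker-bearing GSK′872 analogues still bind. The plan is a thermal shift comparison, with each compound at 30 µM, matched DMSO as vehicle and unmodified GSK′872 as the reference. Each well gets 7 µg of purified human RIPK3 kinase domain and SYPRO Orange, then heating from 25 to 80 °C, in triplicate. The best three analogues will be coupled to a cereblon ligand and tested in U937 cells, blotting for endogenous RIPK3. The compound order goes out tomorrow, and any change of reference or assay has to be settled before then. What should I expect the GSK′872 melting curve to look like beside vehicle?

Seven micrograms of a kinase domain of about 35 kDa is 0.2 nmol, which gives 8 to 10 µM in a typical 20 to 25 µL well. At 30 µM, compound exceeds protein roughly threefold. GSK′872 is a nanomolar ligand for the ATP pocket, so the folded protein should be essentially saturated, even allowing for depletion.

A ligand that binds the folded state preferentially makes unfolding less favourable and raises the melting temperature. Is there a reason this one would behave differently? GSK′872 can promote RIPK3-dependent apoptosis, but that requires the RHIM region and cellular partners, both absent here. It gives me no reason to expect destabilization of the isolated domain. Species mismatch is no concern either, since the compound inhibits human RIPK3. Whether U937 cells degrade the protein is a later question that cannot affect this curve.

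An aromatic aminoquinoline could interfere optically, but its main absorption should lie well below the wavelengths used for SYPRO Orange, and modest quenching would alter the height more than the midpoint. DMSO is matched. The greasier linker analogues might aggregate and bind dye, although that is a smaller risk for the parent. The kinase itself could show some initial fluorescence, but I expect its transition comfortably inside the heating range.

The shifts will not rank affinities precisely, because they also depend on binding enthalpy and any extra linker contacts. For separating retained binding from lost binding, triplicates should be adequate.

I expect the GSK′872 curve to have the usual sigmoidal rise and subsequent decline, displaced clearly to the right of vehicle by several degrees, possibly ten or more. I am fairly confident of the direction and much less so of the size. I will keep the assay and reference and place the order tomorrow, adding only wells of compound and dye without protein, so that a misbehaving analogue cannot earn a place among the three.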